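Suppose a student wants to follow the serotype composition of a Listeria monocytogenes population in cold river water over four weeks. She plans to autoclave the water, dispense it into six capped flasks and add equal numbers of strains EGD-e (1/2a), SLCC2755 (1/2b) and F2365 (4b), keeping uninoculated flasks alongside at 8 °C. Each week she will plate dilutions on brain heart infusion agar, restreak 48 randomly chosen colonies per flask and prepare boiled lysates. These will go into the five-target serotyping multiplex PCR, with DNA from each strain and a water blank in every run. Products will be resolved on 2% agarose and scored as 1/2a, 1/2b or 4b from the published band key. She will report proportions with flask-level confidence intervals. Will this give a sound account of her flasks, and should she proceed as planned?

The account depends on whether colonies represent the flask population and whether each strain receives its correct label. Contamination is an unlikely source of error, since the water is autoclaved and uninoculated flasks run alongside. Cold, starved cells may lose culturability or attach to the walls, but nonselective agar favours recovery, and the results can fairly be read as describing the suspended, culturable population. Restreaking guards against mixed colonies, and boiled lysates normally supply ample template.

The labelling needs closer attention, because this PCR detects marker genes correlated with serotype rather than the antigens themselves. All three strains should give the genus band, prs. SLCC2755 should add ORF2819, and F2365 should add both ORF2819 and ORF2110, matching the key for 1/2b and 4b. The key expects a 1/2a strain to add only lmo0737, and assigns strains carrying both lmo0737 and lmo1118 to the 1/2c group. EGD-e, however, carries both, and the two genes take their names from its genome. Although serologically 1/2a, it is closely related to 1/2c strains and should give their pattern.

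Following the key literally would therefore leave EGD-e colonies unassigned or called 1/2c. If they were discarded, 1/2a would seem absent and the other proportions would be inflated. The EGD-e control would reveal the discrepancy, but without a revised scoring rule it could be mistaken for a faulty stock or reaction. Fortunately, the three patterns remain distinct on 2% agarose, and no true 1/2c strain is present to confuse them.

She should proceed with one change, which is to score colonies against the three control strains instead of the published key. The EGD-e pattern, with bands at roughly 370, 690 and 900 base pairs, should be counted as 1/2a and explained in her report. The risk of misclassification under the original rule is very high, while the amended plan is likely to give a sound account of her flasks.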